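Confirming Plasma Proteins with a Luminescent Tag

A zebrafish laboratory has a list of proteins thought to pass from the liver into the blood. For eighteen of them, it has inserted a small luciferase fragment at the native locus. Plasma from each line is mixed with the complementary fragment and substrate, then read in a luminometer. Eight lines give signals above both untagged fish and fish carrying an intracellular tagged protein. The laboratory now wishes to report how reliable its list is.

Reporting eight of eighteen as the list's accuracy assumes that every circulating protein produces light. Yet a tag may hinder secretion or be cut away during maturation, and a scarce protein may disappear into background. Tag-based blots can lose half or more of true positives for these reasons. That figure rests on little evidence, and a luminometer assay needs its own measurement.

Assemble at least five independently established plasma proteins carrying the same endogenous tag. Match the candidates' range of abundance, size and processing, since a panel of plentiful proteins flatters the assay. Use identical plasma volumes and thresholds, and keep dark controls in the count. If all are dark, troubleshoot first.

With k of n controls detected, sensitivity is s = k/n and the false-negative rate is 1 − s. The 95% Wilson interval for s is [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

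Now compare eight with 18s. Agreement is compatible with a good list, whereas a large shortfall suggests false candidates or easier controls. Each dark candidate remains unresolved, even if its liver transcript is abundant.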